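Anyone testing an antiviral coating would assume that bare steel does nothing. During long wet contact, however, steel itself can sharply reduce the recoverable amount of some viruses, making a good coating look useless. An inert plastic surface exposes the problem. A reference that shares a treatment's effect conceals that effect.

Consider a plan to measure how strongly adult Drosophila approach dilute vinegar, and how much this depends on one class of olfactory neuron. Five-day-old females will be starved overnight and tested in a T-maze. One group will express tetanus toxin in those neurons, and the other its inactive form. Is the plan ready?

Not yet, because the only reference is itself manipulated. The inactive protein corresponds to the steel, and nothing corresponds to the plastic. If that protein weakens approach, both normal attraction and the total deficit will be underestimated.

In larvae, inactive toxin can give responses between those of non-expressing and silenced animals, for reasons still unproven. In this adult assay, that is a suspicion to test. Run a matched group carrying the toxin transgene and the driver's empty landing site, so that neither toxin is driven, and add driver-only flies to check the driver itself. Take normal attraction from the empty-site group. Treat the inactive-toxin score as possibly low unless the two agree within a narrow confidence interval.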